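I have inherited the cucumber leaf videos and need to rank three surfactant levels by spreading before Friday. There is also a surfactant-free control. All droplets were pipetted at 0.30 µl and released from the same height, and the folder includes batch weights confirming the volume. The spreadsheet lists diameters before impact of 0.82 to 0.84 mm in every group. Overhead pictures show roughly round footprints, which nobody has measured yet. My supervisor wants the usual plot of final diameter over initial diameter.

Before I divide by the initial diameter, I should be sure that it represents the amount of liquid. It can fail to do so with pipetted surfactant solutions, which sometimes hold bubbles, seemingly more often at high concentration. The camera then records a swollen droplet, and the ratio can drop even while the wetted patch grows. If that were happening, I would rank on area and take my reference diameter from the volume.

The test takes one line. A microlitre is a cubic millimetre, so the liquid alone makes a sphere of diameter (6 × 0.30/π)^(1/3) = 0.831 mm. The spreadsheet gives 0.82 to 0.84 mm for everything, from the control to the strongest mix. A droplet that was one-quarter air would measure about 0.91 mm, and nothing comes close. The weights also rule out a short delivery being disguised by air. These diameters are sound, and the ordinary spreading factor is the right thing to plot.

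This is how I will proceed.

1. I will choose one time after impact by which the footprints in all groups have settled.
2. I will calibrate the overhead pictures and measure each footprint diameter D at that time, averaging two perpendicular widths.
3. I will calculate β = D/D₀ with each droplet's own imaged initial diameter.
4. I will plot mean β against concentration, with its uncertainty, and rank the mixes.
5. I will give the change between neighbouring levels, since the last addition of surfactant may buy very little.

With equal starting diameters and round footprints, area would tell the same story, so there is no correction to make and no reason to film again. The methods section can say that imaged diameters matched the delivered volume. My conclusion will concern single droplets on cucumber, as we have not measured retention or coverage from a sprayer.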